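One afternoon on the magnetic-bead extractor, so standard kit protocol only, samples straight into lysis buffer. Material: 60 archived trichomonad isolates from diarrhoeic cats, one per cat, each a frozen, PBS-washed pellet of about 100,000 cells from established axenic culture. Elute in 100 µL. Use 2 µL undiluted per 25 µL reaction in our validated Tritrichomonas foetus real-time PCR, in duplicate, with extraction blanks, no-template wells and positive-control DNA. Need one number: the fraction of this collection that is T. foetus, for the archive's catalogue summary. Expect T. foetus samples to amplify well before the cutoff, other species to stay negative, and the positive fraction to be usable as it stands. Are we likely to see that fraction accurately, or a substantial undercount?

A substantial undercount would require many true T. foetus pellets to yield too little amplifiable DNA, so the first consideration is the margin available. Taking 2 µL from a 100 µL eluate puts 2% of each pellet into a reaction, or about 2,000 cell equivalents at full recovery. Even 1% recovery would leave about 20, and more target copies if the assay uses the usual repeated ribosomal sequence.

Inhibition is the familiar concern with feline diarrhoeal samples, but these are washed pellets from established axenic cultures. Faecal inhibitors will have been diluted away during passage, and PBS washing removes most of the medium. Cellular polysaccharide could carry over, but so few cells supply very little, and the washed-bead eluate makes up only 8% of the reaction. Template overload is also implausible, at roughly a nanogram or less per well.

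The standard kit must also be able to open these cells and preserve their DNA. Cultured trichomonads have no tough cyst wall, so ordinary lysis should suffice. They do contain active nucleases, which could matter if thawed pellets stood around, but going straight into denaturing lysis buffer leaves little opportunity for digestion. A short PCR target also tolerates considerable fragmentation from storage. Losses would have to approach a thousandfold before detection became doubtful, and nothing described suggests that.

Culturing might have favoured one species from a mixed infection, which would matter for estimating prevalence in cats. The catalogue, however, describes the isolates as archived, and those are exactly what is being tested. The validated assay addresses discrimination from other species, while the blanks, no-template wells and positive control cover contamination and a failed PCR run.

I expect T. foetus isolates to amplify well before the cutoff and the positive fraction to be accurate, with a substantial undercount unlikely. Run the extraction and PCR as planned, and report the number positive out of 60 as the fraction of this collection.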